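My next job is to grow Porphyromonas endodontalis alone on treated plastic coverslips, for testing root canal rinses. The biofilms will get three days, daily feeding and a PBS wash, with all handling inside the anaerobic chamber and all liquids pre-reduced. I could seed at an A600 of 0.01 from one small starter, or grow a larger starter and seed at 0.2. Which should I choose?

Oxygen exposure during feeding is the obvious worry, but the plates stay in the chamber and receive only reduced liquids.

What separates the options is a twentyfold difference in starting material. Supplying more of a building block can yield less structure, because the surplus may go down an unproductive route. Certain polymers soften at a lower temperature when given excess crosslinker, probably because linkers attached at one end curl into rings and never join two chains.

Cells are my building block, and a layer that survives washing is my structure. If 0.2 overshoots, I'd get sparse coverslips and might dismiss the species as a poor biofilm former.

Its relative P. gingivalis establishes well from 0.01 despite daily feeding, while heavy inocula can weaken or abolish its biofilm. Support for that trend is slight, and nobody knows the mechanism. Some other oral bacteria do fine from 0.3, so for my species it's only a suspicion.

I'll provisionally take 0.01, and check it against 0.003, 0.03, 0.1 and 0.3 using three independent cultures. Crystal violet left after washing, less a medium-only blank, will decide the density for the real run.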